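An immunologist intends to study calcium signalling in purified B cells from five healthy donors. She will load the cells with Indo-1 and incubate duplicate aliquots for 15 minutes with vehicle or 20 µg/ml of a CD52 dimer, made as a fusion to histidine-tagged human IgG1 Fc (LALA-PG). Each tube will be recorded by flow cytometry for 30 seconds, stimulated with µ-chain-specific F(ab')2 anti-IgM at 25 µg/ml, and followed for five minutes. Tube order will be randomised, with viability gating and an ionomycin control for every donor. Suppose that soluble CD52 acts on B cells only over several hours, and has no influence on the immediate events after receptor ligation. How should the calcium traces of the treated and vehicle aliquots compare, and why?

If CD52 itself does nothing this early, any difference would have to come from something accompanying it. The Fc is the first candidate, because B cells carry FcγRIIB, which curtails calcium entry when drawn into the receptor cluster. That requires both Fc binding and co-ligation. LALA-PG essentially removes the binding, and your stimulus has no Fc of its own. Being µ-specific, it also shouldn't bind the IgG1 tag, so the fusion will neither be bridged to the receptor nor soak up the stimulus.

The histidine tag and protein buffer could conceivably disturb calcium or Indo-1 fluorescence. However, the fusion is only roughly 0.3 µM, against around a millimolar of calcium in ordinary assay medium, so chelation is negligible. Traces of purification metal in a buffer-exchanged preparation should be far too low to quench intracellular dye. Dye leakage while tubes wait is also minor, given shared loading, a ratiometric readout and randomised order.

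You should therefore see essentially overlapping traces within each donor, with the same baseline, a rapid rise after anti-IgM, and a similar peak and decline towards a plateau. The responding fractions should match too. About twenty minutes of total exposure is too short for an effect that takes hours, so this result would leave that slower action untested.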